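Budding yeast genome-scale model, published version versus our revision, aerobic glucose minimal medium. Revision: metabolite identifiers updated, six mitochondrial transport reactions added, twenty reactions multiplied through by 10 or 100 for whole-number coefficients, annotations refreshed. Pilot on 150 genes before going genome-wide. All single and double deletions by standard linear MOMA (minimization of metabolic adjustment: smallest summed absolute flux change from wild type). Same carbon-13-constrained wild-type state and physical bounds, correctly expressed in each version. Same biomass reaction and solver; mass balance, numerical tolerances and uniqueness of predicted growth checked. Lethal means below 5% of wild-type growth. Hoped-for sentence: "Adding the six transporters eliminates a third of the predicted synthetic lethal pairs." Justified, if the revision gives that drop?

Let's see which of these edits can move a prediction. Identifiers and annotations shouldn't, since they leave the mathematics alone. The transporters could, by opening bypasses. Biomass, solver and wild-type state are matched, and you've checked tolerances and uniqueness, so arbitrary choices among optima aren't the explanation.

That leaves the twenty rescaled reactions. Multiply a reaction's coefficients by 100 and the same physical conversion is represented by a flux one hundredth as large. With the bounds converted properly, the feasible physical states are identical, so ordinary flux balance analysis wouldn't notice. But linear MOMA adds up the numerical flux changes. A rerouting that cost 5 units through that reaction now costs 0.05, and against an alternative costing 1, it goes from five times dearer to twenty times cheaper. Expressing the wild-type reference correctly fixes the starting point, but leaves that discount in place.

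Could twenty reactions among thousands matter? The adjustment to a given deletion can be dominated by a handful, and MOMA doesn't maximise growth, so a different cheapest adjustment can land on the other side of 5%. One affected route could also recur in many gene pairs. Each version could then have a perfectly unique growth prediction and still disagree because of the scaling. I can't tell how much of the third that would explain, but nothing here makes it negligible.

So that comparison wouldn't justify the sentence. I'd run the 150-gene pilot on the revision with the six transporters open and then closed, weighting the rescaled reactions' deviations by their factors of 10 or 100 in both runs to restore the published objective. Count a pair as rescued only if the double mutant now reaches 5%, since a pair also drops off the list when one single deletion becomes lethal. If opening the transporters rescues a third, you can write the sentence.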